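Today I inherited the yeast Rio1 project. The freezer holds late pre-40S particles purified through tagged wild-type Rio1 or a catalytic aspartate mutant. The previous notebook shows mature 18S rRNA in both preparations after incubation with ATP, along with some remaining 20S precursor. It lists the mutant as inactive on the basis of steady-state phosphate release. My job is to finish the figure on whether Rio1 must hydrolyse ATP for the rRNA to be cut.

What would that phosphate assay show if the mutant split one ATP and never let go? It would show almost nothing, yet each particle might need only that event. Human kinase-dead RIOK1 appears to sit on mature subunits with ADP and a phospho-aspartate. That is a structural inference, and my yeast mutant needs its own test.

My priority is therefore a single-turnover assay on particles with alpha-labelled ATP. I will denature everything before counting ADP and use particles lacking Rio1 as background.

I also need to check the starting RNA, because the mutant's particles may have matured before harvest. With particles stalled before cleavage, I will compare buffer, 1 mM ATP and 1 mM AMP-PNP for an hour for both proteins, scoring 18S/(18S + 20S) against buffer. If the analogue stimulates cutting, binding probably suffices. If it fails, it may simply be a poor mimic.

Separately, I will blot for retained Rio1 relative to a core protein to look for a release defect. The provisional legend will leave a single ATP cleavage open.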